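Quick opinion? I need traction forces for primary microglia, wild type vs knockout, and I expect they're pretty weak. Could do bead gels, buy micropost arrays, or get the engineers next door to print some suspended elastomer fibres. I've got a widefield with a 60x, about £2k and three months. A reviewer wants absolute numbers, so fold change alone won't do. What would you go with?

I'd go with bead gels. Soft polyacrylamide gives absolute tractions and fits your budget and microscope. Bought posts may barely bend under microglia, and custom fibres could take three months just to calibrate. Their stiffness needs measuring in liquid, since dry or calculated values can be severalfold off.

Start around 0.5 to 1 kPa Young's modulus, with 200 nm fluorescent beads confined to the surface to reduce widefield haze. Check that your 60x focuses through the gel, take reference images after SDS lysis, and analyse both genotypes with identical settings in Fiji's PIV and FTTC plugins.

Pilot for two weeks, going softer if displacements barely exceed cell-free noise. For the reviewer, measure each batch's modulus by AFM and report RMS traction and strain energy from at least three preparations per genotype. If haze still limits tracking, spend the spare money on confocal time.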